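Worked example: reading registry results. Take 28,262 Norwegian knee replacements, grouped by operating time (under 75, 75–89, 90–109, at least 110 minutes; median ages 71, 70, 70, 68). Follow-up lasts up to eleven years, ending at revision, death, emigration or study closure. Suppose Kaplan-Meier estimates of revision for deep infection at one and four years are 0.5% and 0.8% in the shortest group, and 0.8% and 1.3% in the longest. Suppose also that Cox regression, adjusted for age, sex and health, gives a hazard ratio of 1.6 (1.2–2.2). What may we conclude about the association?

Kaplan-Meier and Cox methods compare revisions among knees still under observation, censoring patients who die. Because death prevents revision, Kaplan-Meier slightly overstates the proportion actually revised. Could that distort this comparison? Mortality would need to be high and very unequal. At around 70, roughly a tenth or fewer die within four years, the groups are close in age, and most of these infections occur early, so the distortion is only hundredths of a percentage point. The risk ratio is also about 1.6 at both times, matching the adjusted estimate.

The longest operations are therefore associated with a roughly 60% higher rate of revision for deep infection than the shortest, or about five extra revisions per 1,000 knees by four years.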